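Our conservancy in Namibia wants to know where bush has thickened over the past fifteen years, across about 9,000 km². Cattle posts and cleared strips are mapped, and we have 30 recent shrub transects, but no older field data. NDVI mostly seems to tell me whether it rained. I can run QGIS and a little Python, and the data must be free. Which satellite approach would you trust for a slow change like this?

I'd trust L-band radar, specifically HV backscatter from Japan's PALSAR and PALSAR-2 satellites. It responds to stems and branches and largely ignores dry grass. Wet soil brightens it too, so compare several dry-season dates at each end.

1. Download JAXA's free 25 m annual mosaics for 2007 to 2010 and 2015 onwards. Read each date layer, and reject acquisitions from the wet season or within about two weeks of rain in CHIRPS. If few survive, add individual PALSAR scenes from the Alaska Satellite Facility and PALSAR-2 ScanSAR scenes from Earth Engine, aiming for June to September.
2. Convert mosaic values to linear power (DN squared times 10^-8.3) and average to 100 m to reduce speckle. Mask rocky hills and pans, then average three or four years for each period.
3. Check for an offset between sensors or modes over places that older high-resolution imagery shows were stable, both open and densely wooded. Correct it before subtracting.
4. Relate recent HV to woody cover on your transects, and test it by leaving each out in turn. If the fit is weak, report thickening classes instead of percentages.
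5. Flag thickening where the increase exceeds about twice the standard deviation of change at stable sites and persists when you drop any one year. Strips cleared between the periods should show losses. Use distance from cattle posts to interpret the pattern afterwards.
6. Substitute for the missing field baseline by scoring shrub cover at about 100 random points, spread across your change classes, in historical Google Earth Pro imagery or aerial photographs.

The radar can miss low, thin-stemmed bush. Where that dominates, use Landsat from the early dry season, when grass has cured but shrubs still hold leaves, excluding burn scars and adjusting for rainfall. Sentinel-1 helps with recent years but cannot reach your baseline.

Distrust any change with a long straight edge that follows a satellite pass rather than a fence. Mosaic stripes can survive the rainfall check, so if you see one, map change for every early and late year pair over an area three or four passes wide. Downweight the years in which that pass repeatedly stands out, and check that the edge fades.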